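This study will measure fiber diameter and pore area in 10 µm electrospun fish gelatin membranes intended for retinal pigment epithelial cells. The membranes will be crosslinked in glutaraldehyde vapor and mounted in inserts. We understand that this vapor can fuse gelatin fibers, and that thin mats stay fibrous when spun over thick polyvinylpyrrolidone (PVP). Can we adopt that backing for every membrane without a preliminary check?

No, a check comes first. PVP-backed porcine gelatin does preserve its fiber shape and diameter over 60–120 minutes of room-temperature vapor, as the PVP collapses into a film that can aid mounting and later dissolve. However, fish gelatin may respond differently, and the credit we would give to PVP for soaking up moisture might belong to anchoring or to the brief exposure itself.

One spinning session will supply three groups: unsupported, on foil, and on about 175 µm of PVP. Equal areas will spend 90 minutes over 25% glutaraldehyde at room temperature, in separate matched jars closed inside a fume hood. We will measure fiber diameter and pore area by scanning electron microscopy before crosslinking, afterward and following washing. We will also record damage during dry mounting and follow survival in buffered saline, where backed porcine gelatin treated this way lasts more than a week.

Unsupported membranes will be selected if they remain fibrous and mount intact. If they do not, we will adopt PVP once its group passes those checks.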